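Two-colour imaging is supposed to reveal how well peptide building blocks mix in a fibre. However, exchanging the dyes between them can change the answer, probably because each dye alters how its carrier packs. Even a small appendage can take part in the interaction being measured.

Bear this in mind when bringing us a request like the following.

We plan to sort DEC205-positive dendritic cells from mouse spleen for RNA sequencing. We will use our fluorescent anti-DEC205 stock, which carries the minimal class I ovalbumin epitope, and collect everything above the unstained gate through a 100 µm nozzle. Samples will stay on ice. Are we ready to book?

This sort trusts a decorated molecule to keep its original preferences, although the decoration offers another binding surface. As the dye can distort apparent mixing, the epitope can distort apparent receptor expression, putting unwanted cells into your sequencing pool.

This particular peptide binds dendritic cells even on ice, including DEC205-negative ones, and receptor blockade cannot remove that signal. Please sort with peptide-free antibody. If you need the cargo, first test 15 µM free peptide, added 15 minutes ahead, against both your conjugate and a similarly loaded isotype. Isotype staining should largely disappear. Stocks bearing CpG have an additional route and need an oligonucleotide competitor too. For selective sorting with antigen attached, change to a longer peptide or full-length genetic fusion, and confirm complete receptor blockade.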